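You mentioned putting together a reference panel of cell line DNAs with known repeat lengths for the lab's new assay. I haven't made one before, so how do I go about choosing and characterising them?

I'd buy about eight to twelve DNAs that have already been characterised at your locus, then confirm them by an independent method. Start with Coriell, and check the CDC's GeT-RM programme for samples with consensus genotypes from several laboratories. NIST and NIBSC also supply standards for a few loci, including fragile X. Buy extracted DNA, enough from one lot to last several years, because repeats can change length in culture.

Choose samples to challenge the assay. Cover common alleles, both sides of each reporting threshold, and the longest allele you need to detect. Add a homozygote, a heterozygote with alleles one repeat apart to test resolution, and a short allele paired with a very long one to test dropout. Include an interrupted allele if those occur, and both sexes for an X-linked locus. If nothing is catalogued, screen public 1000 Genomes data with ExpansionHunter and order the promising samples, although large expansions will probably need patient DNA from a collaborator. Order a few spares, since short reads can miscall even longer normal alleles, particularly within an Alu element.

On arrival, measure concentration by Qubit and check integrity. Size each sample by fluorescent PCR and capillary electrophoresis, in triplicate on three separate days. Repeats often migrate anomalously, so Sanger sequence two or three short homozygous samples to anchor the conversion to repeat number. Use repeat-primed PCR to check apparent homozygotes for hidden expansions, and Southern blotting or amplification-free long reads to size large ones. If your new assay is itself PCR-based, use different primers for this confirmation.

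Record each sample's lot, assigned lengths, method and tolerance before testing the new assay blind. About one repeat either way is a reasonable tolerance for short alleles, while large or mosaic expansions need a range. Resolve any disagreement with the catalogue by sequencing, since older values can be approximate. Nanopore counts can shift with the basecalling model even at high depth, so if you use them, keep to one model and check it against your Sanger-anchored sizes first.

Store stocks in small aliquots in low-EDTA TE at −80°C. Use the whole panel for validation and two or three members in every run, and test replacement lots alongside the old before they run out.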